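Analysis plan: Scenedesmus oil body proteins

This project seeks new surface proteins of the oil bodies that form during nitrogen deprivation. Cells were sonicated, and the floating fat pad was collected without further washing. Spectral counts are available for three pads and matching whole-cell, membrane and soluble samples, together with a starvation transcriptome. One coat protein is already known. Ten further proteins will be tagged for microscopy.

High abundance alone will qualify a candidate. We will rank reproducible hits by their mean share of length-corrected counts in the pads, exclude obvious contaminants, and fill most slots from the top, retaining a few unenriched proteins. Transcript induction and hydrophobic segments will not outrank abundance.

We will accept the pads if droplets stain as intact and the known coat protein is plentiful. Its enrichment will serve as neither a threshold nor a quality test, because genuine coat proteins can have ratios near one against every control in crude material. Since this ranking has little validation, colocalization with a lipid dye will decide each assignment.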